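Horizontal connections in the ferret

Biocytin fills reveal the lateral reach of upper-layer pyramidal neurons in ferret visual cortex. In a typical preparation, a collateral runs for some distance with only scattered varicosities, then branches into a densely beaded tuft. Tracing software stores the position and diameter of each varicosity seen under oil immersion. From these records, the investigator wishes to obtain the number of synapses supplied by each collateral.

Give tufts and connecting stretches their own conversions, multiplying each varicosity count by the fraction that is synaptic. In cat V1 superficial pyramidal axons, that fraction is about 1 in tufts but about 0.55 between them, where many swellings contain mitochondria and lack vesicles. An undivided count could similarly exaggerate ferret output.

The cat values are thinly supported and need recalibrating for a new species and label. Select varicosities of all counted sizes from both compartments in several cells. Follow each through serial electron micrographs, then divide the number showing vesicles and a postsynaptic density by all those examined in that compartment.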